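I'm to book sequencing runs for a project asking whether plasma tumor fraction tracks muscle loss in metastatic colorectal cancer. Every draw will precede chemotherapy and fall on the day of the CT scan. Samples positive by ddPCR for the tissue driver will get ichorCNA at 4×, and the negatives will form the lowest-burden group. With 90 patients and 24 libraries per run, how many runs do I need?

Treatment could distort the comparison, but these draws all come before it. What bothers me is that the library count depends on ranking a total by one of its indicators. Whenever an indicator can fail separately from the quantity behind it, the bottom category collects both the truly low and the merely missed.

My indicator is one driver mutation. Plasma lacking it can still show substantial tumor signal across the genome, although the reason isn't settled. If I save lanes by skipping negatives, I may file heavily burdened patients in the lowest group and blur any association with muscle loss.

I can't simply rank everyone by ichorCNA either. In some datasets it stops falling near 5%, even at 6× with low-purity settings, so buying more depth is no guarantee. In others it goes to zero with tumor DNA still present. I have to learn how ours behaves.

Since a negative ddPCR doesn't establish low burden, I'll sequence all 90. Five runs give 120 places, leaving 30 to divide among the reference panel, separate held-out healthy donors, and patients independently known to have low burden. The last two sets will define our floor, and I need the patients because donors alone may put it too low. I'll also compare the assays within quartiles of positive allele fraction. If ichorCNA flattens while ddPCR keeps falling, those estimates go down as unquantifiable. Negatives well above the floor will stay out of the lowest group as plausible misses while I check their profiles against tissue. I'll book five runs, with the controls spread across them.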